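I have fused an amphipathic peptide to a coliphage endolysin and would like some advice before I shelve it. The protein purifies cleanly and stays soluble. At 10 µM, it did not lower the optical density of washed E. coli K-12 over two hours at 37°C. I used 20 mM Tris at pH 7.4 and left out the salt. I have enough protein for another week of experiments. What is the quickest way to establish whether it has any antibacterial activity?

The usual confirmation is to plate from the same Tris mixture, but that preserves conditions that may be hiding activity. Even without salt, a fusion can do nothing there yet kill by several logs in HEPES at the same pH, or in slightly more alkaline Tris. The evidence is limited and the mechanism unsettled, so test both possibilities.

1. Prepare four buffers: 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. Adjust them at 37°C, because Tris loses about 0.03 pH units per degree of warming.
2. Suspend washed cells in each at about a million CFU/mL. Add enzyme or an equal volume of storage buffer, minimizing salt carryover.
3. Neutralize and plate at 0, 1, 3, 6 and 12 hours. Compute log10(control CFU/treated CFU) for each matched pair, ignoring conditions with dying controls.
4. If killing appears, titrate from 2.5 to 40 µM and require one log in three independent cultures.

Shelve the protein if everything stays negative. Otherwise, describe it as conditionally active and test its intended application separately.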